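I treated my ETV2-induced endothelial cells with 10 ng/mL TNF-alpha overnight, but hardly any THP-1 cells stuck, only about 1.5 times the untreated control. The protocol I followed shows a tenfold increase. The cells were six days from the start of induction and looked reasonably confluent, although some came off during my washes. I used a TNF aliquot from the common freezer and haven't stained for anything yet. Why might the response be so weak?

I'd suspect the TNF aliquot first, since it loses activity with repeated thawing or dilute storage without carrier protein. Use a fresh vial of human TNF, reconstituted as directed, diluted with 0.1% BSA and frozen in single-use aliquots. Your dose is standard.

Next is the assay itself. Activated endothelium can detach during washing, taking bound THP-1 cells with it, while bare patches raise the control background. Use a fully confluent monolayer on fibronectin, let labelled THP-1 cells bind for 30 minutes, and wash gently with warm buffer containing calcium and magnesium. Count only intact areas.

The cells may also be immature at day six, as iPSC-derived endothelium often induces VCAM-1 weakly. Another four to seven days in endothelial medium with VEGF may help. Omit hydrocortisone during stimulation because it can blunt the response.

To separate these, compare untreated, old TNF and fresh TNF wells, ideally alongside HUVECs. Stain for ICAM-1 and VCAM-1 after overnight treatment, including CD144 to confirm purity. If only fresh TNF works, it was the aliquot. If only HUVECs respond, your cells need maturing or enriching. Strong staining with poor adhesion points to the washes or the THP-1 cells, so try a healthy culture kept below one million per mL. Judge success against your own HUVECs, since fold change depends heavily on background.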